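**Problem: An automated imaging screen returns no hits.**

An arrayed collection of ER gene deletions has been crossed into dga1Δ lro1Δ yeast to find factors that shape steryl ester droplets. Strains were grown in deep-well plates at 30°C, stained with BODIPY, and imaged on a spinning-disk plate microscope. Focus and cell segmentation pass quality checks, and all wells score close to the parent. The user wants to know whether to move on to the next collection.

Calling these genes dispensable could discard real hits. Cells that store only steryl esters carry sparse, small droplets at 30°C, leaving even seipin mutants close to the parent.

**Remedy:** Repeat the growth at 37°C for 24 hours. This builds up steryl ester, multiplies droplets and brings out the seipin defect.

Seed wells at OD600 0.1 in synthetic medium with 2% glucose and no inositol, and aerate well. Put the parent and dga1Δ lro1Δ sei1Δ on every plate, and keep duplicate plates at 30°C. Pilot one plate first, since wells may not behave like flasks. Proceed only if the warm parent has more droplets and your optics clearly distinguish the seipin control.

Score droplets per cell, including zeros, and the full spread of sizes, as very small and very large droplets can leave a well's average unchanged. Flag strains that die or fail to reach stationary phase.

Retest hits in triplicate at higher resolution. Warming alters membrane lipids as well, and it may not expose defects outside the seipin complex.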